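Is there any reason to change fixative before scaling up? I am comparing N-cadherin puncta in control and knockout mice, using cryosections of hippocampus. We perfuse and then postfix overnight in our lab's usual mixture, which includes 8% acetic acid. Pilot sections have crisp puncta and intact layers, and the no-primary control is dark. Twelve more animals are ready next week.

No, keep your recipe. Acetic acid becomes a concern when recipes like this are carried over to heart, where it can wipe out most N-cadherin contrast and, in strong glyoxal mixtures, shrink the muscle. For that organ you would begin with plain 3% glyoxal in PBS. You are staining hippocampus, however, and acidified fixatives work well in brain, as your pilot bears out. Fix all twelve animals for the same length of time, stain both genotypes together, hold the microscope settings constant, and count the puncta blind to genotype.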